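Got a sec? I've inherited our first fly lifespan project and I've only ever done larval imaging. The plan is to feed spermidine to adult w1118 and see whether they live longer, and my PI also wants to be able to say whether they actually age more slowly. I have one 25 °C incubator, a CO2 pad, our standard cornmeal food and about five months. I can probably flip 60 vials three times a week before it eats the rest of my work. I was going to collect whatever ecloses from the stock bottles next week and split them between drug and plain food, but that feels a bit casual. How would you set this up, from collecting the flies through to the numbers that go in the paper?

I'd rear age-matched flies at controlled density and run two independent cohorts three weeks apart.

- Seed equal egg numbers per bottle, collect adults over 24 hours, let them mate for two days, then sort under brief CO2.
- Randomize 25 flies per vial, with seven vials per sex, diet and cohort (56 total).
- Start with 1 mM spermidine, added below 60 °C, against same-batch vehicle food.
- Flip three times weekly without CO2, scoring blind, censoring escapees and rotating trays.
- Check intake with blue dye in spare flies, since eating less can extend life.
- Report Kaplan-Meier curves, medians and hazard ratios with confidence intervals by sex, clustering by vial and stratifying by cohort.

Claiming slower aging takes a shallower Gompertz mortality slope, ideally with slower decline in weekly climbing. Fit each cohort separately, reporting slope and baseline mortality with intervals. These trade off, so even a highly significant slope change may not repeat. Claim slower aging only if both cohorts show similar flattening, and otherwise just report the lifespan effect.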